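Whatever we use to open up a specimen can also carry off its least firmly held parts. Think of staining cultured cysts of the parasite Toxoplasma. Mild detergent lets antibodies in, but keep it in every buffer and it strips a membrane-associated protein from the rim of older cysts. The protein seems to move inward with age. A brief pulse preserves it, though young cyst walls then go unstained.

Notice the general problem: a preparation that serves one feature can erase another.

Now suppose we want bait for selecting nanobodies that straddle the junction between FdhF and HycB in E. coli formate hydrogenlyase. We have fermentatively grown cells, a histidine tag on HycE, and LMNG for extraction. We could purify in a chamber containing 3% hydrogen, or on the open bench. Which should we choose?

Again, something lightly attached must survive processing. FdhF corresponds to the rim protein, and purification to the staining routine. Bait without FdhF has no junction, so we might wrongly decide that our library lacks suitable binders.

The cysts cannot tell us which atmosphere to choose, and the remedy here isn't a shorter detergent treatment. We simply have to know that the chamber yields highly active hydrogenase with mere traces of FdhF, whereas air retains some FdhF while damaging the [NiFe] site. The mechanism is unsettled. Choose the bench, stay in air from lysis through selection, and verify by gel and mass spectrometry that your bait contains FdhF.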